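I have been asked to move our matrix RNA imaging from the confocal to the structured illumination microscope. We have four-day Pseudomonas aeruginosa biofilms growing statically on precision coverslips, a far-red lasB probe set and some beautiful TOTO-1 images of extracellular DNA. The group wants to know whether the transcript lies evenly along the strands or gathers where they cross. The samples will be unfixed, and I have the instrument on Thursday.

Sharper optics cannot find a probe that never bound. This RNA is complexed with the DNA, probably as hybrids, so pristine strands will look nearly empty on any microscope. I need to remove a little DNA first.

I'll give sister coverslips 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, in 100 mM Tris, pH 7.5, with 25 mM MgCl2 and added CaCl2. After a nuclease-free water rinse and 15 minutes in 40% formamide, 1× SSC at 22°C, I'll hybridise overnight at 37°C, wash and counterstain. That means starting on Wednesday.

I expect severalfold more signal at 0.05 to 0.1, but the top dose may break the very crossings I am meant to examine. I'll take the weakest treatment that clearly labels unbroken strands, judging damage against the untreated coverslip. My scrambled probes need that treatment too, or their darkness proves nothing.

One caution belongs in my report. I am mapping accessible RNA, so I should check whether any pattern at the crossings survives a change of dose.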